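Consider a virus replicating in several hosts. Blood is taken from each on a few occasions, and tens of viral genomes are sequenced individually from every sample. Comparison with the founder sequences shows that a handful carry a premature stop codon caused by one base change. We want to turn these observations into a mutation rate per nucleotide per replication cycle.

With equally likely substitutions, each arises with probability μ/3. Across T stop-creating opportunities in all sequenced genomes, we expect N = Tμ/3 new events, giving μ = 3N/T.

Stops can also be inherited, so counting their carriers overstates N. Among n genomes with R opportunities each, chance produces about R × n(n−1)/2 × (μ/3)² matching pairs, which is negligible at this depth. Therefore, count identical stops once per host and founder lineage, across all dates.

Host-editing hotspots violate the equal-rate assumption. Screen for them first, estimate their rate separately, and merge their repeats only given evidence of common descent.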